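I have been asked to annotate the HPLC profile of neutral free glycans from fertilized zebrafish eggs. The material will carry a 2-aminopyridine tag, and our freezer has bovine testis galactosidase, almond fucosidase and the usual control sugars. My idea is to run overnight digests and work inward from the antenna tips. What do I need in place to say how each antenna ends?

The source of the sample is what matters here. Zebrafish eggs contain glycans assigned a Galβ1-4Gal cap, and these can survive my galactosidase while their α1-3 fucose survives my fucosidase. The resistance has been observed but never quantified, and the cap is inferred mostly from composition and known zebrafish structures. Still, I could see perfect controls and wrongly write off both residues.

I will therefore get LC-MS compositions first, marking any peak with more hexoses than its core and one galactose per antenna explain. That only makes it a candidate, since mass gives no linkages.

Next I need an authentic capped, fucosylated standard. I will digest it overnight at 37 °C with each enzyme, beside Galβ1-4GlcNAc and Lewis x controls, at the normal dose and at tenfold, which may or may not help. A marked peak can stand in, but its failure to move proves nothing.

I will adopt conditions only if MS shows cleavage of the capped antenna itself. Without that or independent structural evidence, stubborn peaks go down as "resistant, unresolved".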